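RPS10 is a dependable marker of the small ribosomal subunit until EDTA is used to split the ribosomes. Removing magnesium also loosens their RNA, and RPS10 turns up in the light fractions, away from its subunit. Anyone judging by position alone would say that a true ribosomal protein was unattached.

The conditions of any fractionation can undo associations that were present at the start, and the result then understates binding.

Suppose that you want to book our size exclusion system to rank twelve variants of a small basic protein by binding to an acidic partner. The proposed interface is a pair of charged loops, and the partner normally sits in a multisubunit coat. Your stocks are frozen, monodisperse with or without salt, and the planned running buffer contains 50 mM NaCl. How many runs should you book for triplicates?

Before counting runs, consider whether wild type will arrive intact. Your salt may do what EDTA does, although it acts by screening charges, and the basic protein would leave its partner as RPS10 leaves the subunit. Thirty-six runs could then make every variant look equally inactive.

Book a wild-type pilot first. A charge-driven complex that functions in medium may persist at 5 mM NaCl and largely separate at 10 mM, although these limits are known for just one pair. Dialyse both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and run in it. Unbound basic protein may adsorb, which is tolerable, so judge by co-elution on SDS-PAGE and allow time for high-salt washes and thorough re-equilibration. Check for low-salt artifacts by thermophoresis in running buffer with 0.05% Tween 20. Once both methods agree, book the 36 runs, plus wild-type and single-protein controls.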